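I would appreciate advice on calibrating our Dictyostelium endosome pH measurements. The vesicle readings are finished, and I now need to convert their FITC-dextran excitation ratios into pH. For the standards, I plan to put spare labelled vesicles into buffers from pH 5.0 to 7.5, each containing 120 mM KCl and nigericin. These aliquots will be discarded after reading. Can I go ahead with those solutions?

Yes, calibrate as planned. Monovalent ions above about 25 mM are a concern when isolating vesicles that must keep their own acidity. They can cause clumping and proton loss that ATP may not reverse, which is why isolation calls for low-salt HEPES/Tris with 210 mM sucrose, although laboratories disagree about the effect. Your standards are meant to lose their gradient, and nigericin uses potassium to bring the lumen to the buffer's pH. Check that each suspension stays dispersed and its ratio settles, then plot ratio against pH and interpolate your samples.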